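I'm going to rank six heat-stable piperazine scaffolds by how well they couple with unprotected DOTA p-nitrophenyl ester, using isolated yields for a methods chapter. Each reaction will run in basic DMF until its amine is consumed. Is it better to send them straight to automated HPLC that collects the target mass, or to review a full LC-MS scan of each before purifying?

**Best answer:** Collecting one mass scores everything else as failure. That undercounts any reaction whose product is partly held in a readily convertible form, and can scramble a ranking if the hidden share varies.

These conjugates can carry one to three extra p-nitrophenyl groups on the chelator, for reasons not yet understood. The collector would ignore them, so a scaffold that coupled well could rank badly.

Review the scans, searching for amine + 386.18 + 121.02n, where n runs from 0 to 3. Don't simply add the UV areas together, because nitrophenyl groups contribute absorbance of their own. Instead, stir each mixture that contains adducts at 70 °C for 3 hours, before removing solvent or base. This converts them into the target conjugate. Verify that they have gone, and then purify and compare your yields.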